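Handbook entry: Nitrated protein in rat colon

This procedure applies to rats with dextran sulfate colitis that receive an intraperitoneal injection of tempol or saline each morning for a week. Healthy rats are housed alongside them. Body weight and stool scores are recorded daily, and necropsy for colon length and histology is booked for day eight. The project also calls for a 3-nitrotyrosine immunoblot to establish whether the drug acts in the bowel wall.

1. Plan the blot harvest from the last injection. In inflamed mouse skin, tempol lowers 3-nitrotyrosine within half an hour, yet the signal recovers by the next day even as disease improves. Day-eight colon could likewise miss the entire effect.
2. Pilot collection at 30 minutes, at a few hours and just before the next dose is due. The skin evidence is limited, and rat colon may follow a different course.
3. Collect the main samples at the interval the pilot supports. Add a dose on necropsy day, or use separate rats if it could disturb other measurements.
4. Stagger injections, including saline, and snap-freeze the same colon segment immediately. This gives every rat the same interval.
5. Extract in 2% SDS with protease inhibitors and run about 50 µg of protein. Normalize the entire lane to a loading control, because nitration affects many proteins.
6. Verify that colitis raises the signal, so that there is something to suppress. Then compare tempol with time-matched saline and state the interval, since an early reduction does not establish lasting suppression.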